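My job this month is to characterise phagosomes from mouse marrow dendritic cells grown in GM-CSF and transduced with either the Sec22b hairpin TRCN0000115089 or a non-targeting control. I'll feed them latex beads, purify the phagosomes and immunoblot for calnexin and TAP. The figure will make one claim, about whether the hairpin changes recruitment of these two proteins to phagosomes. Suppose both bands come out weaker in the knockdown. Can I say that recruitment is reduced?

This hairpin makes me pause, because in these cells it almost abolishes peripheral staining for IRAP and syntaxin 6, the storage endosome markers. That causes trouble when someone measures cross-presentation or phagosome maturation and infers that ER delivery failed. Losing IRAP is enough to impair the first and speed up the second, so those readouts can't identify the route.

My measurement, though, is the calnexin and TAP on the phagosomes themselves, and my claim stops at their recruitment. Both proteins also reach phagosomes normally in IRAP-knockout dendritic cells, so IRAP loss alone wouldn't account for weaker bands. The ordinary comparison answers my question, and I don't need endosome imaging to interpret it.

First, I'll transduce the two cultures in parallel and confirm Sec22b depletion in whole-cell lysates. I'll keep some of each lysate to measure total calnexin and TAP, since a smaller cellular supply would change how I read the phagosome lanes.

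Next, I'll give both cultures the same bead pulse, wash away free beads and chase for the same time. I'll break the cells gently and float the bead-containing phagosomes on sucrose gradients, handling the preparations side by side. I'll check that they are comparably clean, because stray ER membrane would add to both signals.

Then I'll count the recovered beads and load equal numbers of phagosomes per lane, so that differences in uptake or yield don't pass for differences in recruitment. I'll quantify the bands within the linear range of detection, express each knockdown value relative to its paired control, and repeat with independent marrow cultures.

If the phagosomal signals are consistently lower while cellular totals and purity are comparable, I'll write that the hairpin reduces calnexin and TAP recruitment to phagosomes. I'm going ahead with the purification as planned.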